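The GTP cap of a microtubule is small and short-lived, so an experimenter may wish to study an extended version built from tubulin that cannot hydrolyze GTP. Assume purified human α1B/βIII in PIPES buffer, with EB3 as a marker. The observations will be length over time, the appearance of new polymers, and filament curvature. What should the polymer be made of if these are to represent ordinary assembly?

Each observation comes from mutant dimers associating, so it contains both the effect of retaining GTP and any other effect of the substitution. Stability and uniform EB3 binding cannot separate the two. The material must therefore be judged by how closely it assembles like wild type.

By that standard the most conservative candidate, αE254Q, fails. Relative to wild type, its growth rate is around 1.5 and its nucleation rate approaches 3, and it is more curved with EB3. The alternative, αE254N, grows too slowly and is decorated in segments.

When the two are combined, they enter the polymer roughly in proportion to their concentrations. The lattice fraction of Q is thus

f ≈ [Q]/([Q] + [N]).

Two behaviors bracket f. Segments disappear once it reaches 0.05–0.10, and curved, discontinuous growth reappears beyond 0.30. Within that window, f = 0.20 gives essentially wild-type growth, nucleation and straightness.

For a total concentration C, it follows that [Q] = 0.20C and [N] = 0.80C. For seeded growth at 10 µM, combine 2 µM αE254Q with 8 µM αE254N and add 1 mM GTP.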